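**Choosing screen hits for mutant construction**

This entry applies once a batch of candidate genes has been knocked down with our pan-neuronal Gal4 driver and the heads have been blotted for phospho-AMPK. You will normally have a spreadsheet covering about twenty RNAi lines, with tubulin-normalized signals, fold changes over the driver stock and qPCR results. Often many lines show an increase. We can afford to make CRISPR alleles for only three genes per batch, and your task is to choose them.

Do not choose from the existing fold changes. Expressing a hairpin in neurons can raise head phospho-AMPK around two- to threefold without silencing any fly gene, so an irrelevant line can look like a convincing hit.

1. **Cross the driver to a GFP or luciferase hairpin.** This step matters most, because it provides a baseline with an active hairpin. Match the library's background, vector, hairpin type and insertion site. Empty landing sites and undriven lines cannot serve this purpose.
2. **Drive two or three hairpins against genes with no expected AMPK role.** These show how much lines vary. Bear in mind that any of them could have a real effect.
3. **Rear candidates and controls together, including the parental controls.** Run them on shared gels for phospho-AMPK, total AMPK and tubulin, since comparing new controls with old blots would introduce batch differences.
4. **Divide the normalized non-targeting signal by the driver-only signal.** This measures the artifact in our hands. Its mechanism is unknown, the evidence covers only one driver in adult male heads, and its size may change when you normalize to total AMPK.
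5. **Divide each candidate's signal by the non-targeting signal.** Test that contrast and record its confidence interval, because this is the estimate of the gene's contribution. If the artifact were 2.5-fold, apparent hits of threefold and sixfold would become 1.2-fold and 2.4-fold.
6. **Shortlist only candidates clearly above the spread of control hairpins.** Accept fewer than three if necessary, and record the others as unresolved. Good qPCR knockdown or a matching second hairpin does not earn a place, since both are compatible with the artifact.
7. **Make alleles for the strongest shortlisted genes and repeat the blot.** A mutant or tissue-specific CRISPR knockout tests the gene without hairpin expression, which confirms whether the increase belongs to its loss.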